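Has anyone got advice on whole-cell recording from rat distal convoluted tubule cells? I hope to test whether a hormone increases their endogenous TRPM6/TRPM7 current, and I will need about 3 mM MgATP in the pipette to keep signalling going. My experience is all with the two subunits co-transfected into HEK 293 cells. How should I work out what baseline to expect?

Measure it, because the MgATP insensitivity of your transfected heteromers may not carry over. In mouse trophoblast stem cells, native TRPM6 only lifts the IC50 from 1.5 to about 3.2 mM, so 3 mM removes roughly half the current. Rat kidney needs its own check.

Alternate cells between 0 and 5 mM calculated MgATP, using Cs-glutamate with 2.7 mM EDTA, and compare currents at +80 mV after 400 seconds. The mouse curve predicts about 30% remaining. Fit your own titration if you get something very different, and take your baseline from the final hormone-assay solution.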